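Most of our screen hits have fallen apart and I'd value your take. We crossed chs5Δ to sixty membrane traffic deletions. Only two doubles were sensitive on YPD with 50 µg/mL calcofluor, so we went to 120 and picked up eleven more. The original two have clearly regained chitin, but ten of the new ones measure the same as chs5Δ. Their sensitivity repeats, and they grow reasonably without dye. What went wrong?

Most likely, going to 120 µg/mL changed what you were screening for. At 50, sensitivity largely reports restored Chs3 delivery, but at higher doses a strain with a weak wall can fail with only the residual chitin of chs5Δ. Many trafficking mutants have such walls and still grow well on YPD. Your original two remain good hits, and the remaining new one deserves follow-up if its chitin is up.

For the ten, I'd consider these explanations in order:

1. The deletion causes wall stress independently of Chs3, for instance through poor delivery of mannoproteins or glucan synthesis machinery. Expect sensitivity to persist without CHS3, often alongside SDS or caffeine sensitivity and rescue by 1 M sorbitol. Set these aside.

2. A little Chs3 gets out, but too little to move a bulk chitin measurement. Expect sensitivity to disappear without CHS3, with faint staining of neck rings and bud scars. Keep these as weak suppressors and score them by imaging.

3. A second mutation came through the cross. This should affect only the odd strain, so check independent segregants or complementation for any you keep.

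First, spot the ten doubles and their single deletions on 0, 50, 80 and 120 µg/mL, with wild type, chs5Δ, chs3Δ and your two good hits on each plate. Use one batch of medium buffered to about pH 6, and stain the same cultures. Singles that are more sensitive than wild type point to a wall defect, although they don't exclude a bypass as well.

The deciding test is to delete CHS3 in the doubles, including one original hit as a positive control. A true bypass should become resistant again, while a general wall mutant stays sensitive. Confirm any that pass by looking for Chs3-GFP at the neck.

If none pass, carry on with the original hits, since two from sixty is a respectable yield. YPD at 50 can miss partial suppressors, though, so rescreen all sixty at 50 on synthetic complete medium, where cells seem to make more chitin. Add 100 mL of sterile 0.7 M potassium phosphate, pH 7.0, to 900 mL of cooled agar before the dye, which otherwise precipitates. The window may differ in your background, so first check that chs5Δ still grows and your good hits don't. Confirm new hits by measuring chitin, and treat anything found only at higher doses as provisional.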